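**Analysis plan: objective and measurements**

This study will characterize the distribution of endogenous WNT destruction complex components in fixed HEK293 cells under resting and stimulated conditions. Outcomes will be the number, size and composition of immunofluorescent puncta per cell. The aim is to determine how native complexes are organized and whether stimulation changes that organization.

**Rationale.** Colocalization will not suffice to identify native complexes, because adenoviral E1B-55k resident in HEK293 recruits AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. As observations differ between laboratories, their frequency will be determined in our cultures.

**Classification.** About 100 cells per condition will be scored for tankyrase bodies and E1B-55k co-staining in 63x Z-stacks. No object will be excluded for perinuclear position, since that could discard real complexes.

**Dependence.** All outcomes will be remeasured 72 hours after transfection with 40 nM E1B-55k or control siRNA, with a medium change at 24 hours. Only experiments with immunoblot-confirmed depletion will be analyzed. Spheres and rods will be counted separately, as tankyrase-containing rods can persist. Depleted cells will not be assumed to signal normally.

**Decision rule.** We expect spherical bodies to contain E1B-55k and to fall by about three quarters after knockdown. A population behaving this way will be reported as E1B-55k-dependent. Any finding, including one on E1B-55k-negative or persistent bodies, will be attributed to native complexes only when reproduced in an unrelated line lacking E1B-55k.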